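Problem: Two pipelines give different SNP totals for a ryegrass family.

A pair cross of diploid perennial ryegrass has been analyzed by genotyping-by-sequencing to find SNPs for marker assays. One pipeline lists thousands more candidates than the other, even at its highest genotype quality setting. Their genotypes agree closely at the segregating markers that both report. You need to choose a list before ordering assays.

Classify all sites in each list by inheritance pattern, and tally errors per class. False heterozygotes at monomorphic sites can pass strict filters without disturbing agreement at shared markers.

Calculate each site's heterozygous fraction among called plants. Under 0.2, assume AA×AA and count every minor-allele carrier as wrong. Look for the surplus here. Over 0.8, assume AA×aa. Otherwise, assume AA×Aa if minor allele frequency is at most 0.37, and Aa×Aa if higher. Count calls contradicting each cross, then compare pipelines at cutoffs yielding equally many AA×Aa and Aa×Aa calls combined.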